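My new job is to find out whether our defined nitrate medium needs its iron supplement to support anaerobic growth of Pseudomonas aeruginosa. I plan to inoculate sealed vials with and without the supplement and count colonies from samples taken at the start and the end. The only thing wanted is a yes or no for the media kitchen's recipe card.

I'd worry if I were equating poor growth with a starvation response. In one strain, and possibly others, anaerobic omission nearly stops growth while barely inducing PrrF, which calprotectin induces strongly. Labs get differing results, so an expression project would need PrrF checked under both treatments.

But the recipe card only concerns growth, and no transcript can change that answer. I'll inoculate triplicates from one washed preculture into acid-washed vials, with and without iron, and compare the increase in viable counts. If it is clearly smaller without iron, the supplement stays.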